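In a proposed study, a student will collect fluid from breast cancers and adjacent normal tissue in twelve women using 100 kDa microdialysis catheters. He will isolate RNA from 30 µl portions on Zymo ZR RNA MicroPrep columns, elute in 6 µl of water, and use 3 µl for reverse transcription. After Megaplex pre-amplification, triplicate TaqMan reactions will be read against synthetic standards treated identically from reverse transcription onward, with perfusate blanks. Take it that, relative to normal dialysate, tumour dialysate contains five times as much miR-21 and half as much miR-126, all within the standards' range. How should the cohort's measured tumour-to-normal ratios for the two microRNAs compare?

Let's walk the RNA through each step. The differences are already in the dialysate, so whatever the catheter membrane holds back is behind us.

First come the tubes, lysis buffer, ethanol washes and silica column. With so little RNA, adsorption and incomplete elution in 6 µl could cost us material, and standards added at reverse transcription won't reveal that. But this column chemistry can retain small RNAs, and a fractional loss, even one specific to a sequence, cancels when we divide tumour by normal for the same microRNA. To erase the miR-126 difference, we'd need tumour recovery to be consistently twice as good. Matched volumes of dilute fluid in the same perfusate make that unlikely.

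Next, what travels with the RNA? Any perfusate colloid, residual guanidinium or ethanol could inhibit reverse transcription, particularly as we use half the eluate. Washing and drying should remove most of it, and both samples get the same treatment. We might underestimate absolute amounts, but the ratios should hold.

Finally, Megaplex primers and pre-amplification may favour one microRNA over the other. Each has its own identically amplified standards, though, and we're within their range. The blanks will show any reagent background large enough to pull our ratios towards one.

So we expect tumour-to-normal ratios near 5 for miR-21 and 0.5 for miR-126, about tenfold apart. In tumour samples, miR-21 should appear roughly 2.3 cycles earlier and miR-126 one cycle later than in their normal partners.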